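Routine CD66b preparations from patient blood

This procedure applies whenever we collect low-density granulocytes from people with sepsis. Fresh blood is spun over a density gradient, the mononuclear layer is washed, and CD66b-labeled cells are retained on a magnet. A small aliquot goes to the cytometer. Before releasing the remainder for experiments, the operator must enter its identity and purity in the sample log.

1. Always include CD14 with CD66b and a viability dye, before and after selection. The magnet can also retain monocytic cells that pass as CD66b-positive.
2. Draw a generous scatter gate, since a tight granulocyte gate hides them.
3. Count CD66b-high CD14⁻ granulocytic and CD66b-low CD14⁺ monocytic cells separately among live singlets. Evidence on their usual proportions is sparse.
4. Log "CD66b⁺ cells enriched from PBMCs" with both percentages, because total purity can overstate granulocyte content.
5. For granulocyte-only work, remove CD14⁺ cells first, then restain to verify their removal.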